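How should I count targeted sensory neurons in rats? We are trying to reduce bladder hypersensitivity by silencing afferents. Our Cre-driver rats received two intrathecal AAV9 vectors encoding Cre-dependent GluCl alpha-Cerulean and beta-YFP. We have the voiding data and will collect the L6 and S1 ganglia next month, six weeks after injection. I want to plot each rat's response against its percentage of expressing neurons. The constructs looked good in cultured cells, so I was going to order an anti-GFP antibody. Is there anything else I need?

Order reagents for amplified in situ hybridisation, such as RNAscope, and make the tag's mRNA your main readout. Tagged GluCl that is easy to see in a dish can be too faint to score after intrathecal delivery, even with antibodies. Your percentages would then depend on the cutoff and probably run low, blurring the relationship with voiding. Hybridisation does not need the protein to accumulate.

1. Have the kit, an eGFP probe, a negative-control probe and a rat positive-control probe ready before collection. The eGFP probe recognises both YFP and Cerulean, but check the match if your tags were recoded.
2. Include Cre-negative rats given the same vectors, injecting them now if necessary and allowing the same expression time. Uninjected rats cannot reveal Cre-independent leak.
3. Cut fixed cryosections under RNase-free conditions, treat with hydrogen peroxide and protease, and hybridise for two hours at 40°C. Run both control probes on matching sections, using the positive one to check RNA quality.
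4. Amplify, develop with Fast Red or a tyramide fluorophore, and add a neuronal costain.
5. Outline neurons and measure their intensity at fixed imaging settings. Your cutoff is the mean background in negative-probe sections plus two standard deviations.
6. Score roughly 300 or more neurons per rat and divide the number above the cutoff by the total. Do the same for the Cre-negative rats.
7. Check that positive cells fit your target population by size or Cre reporter, and probe the spinal cord for spread.

Label your axis as neurons containing mRNA for either subunit. The probe cannot tell the tags apart or demonstrate a working channel.

The evidence against antibodies is qualitative and comes from mice, so the size of any undercount in rats is unknown. You could use them if a pilot on your injected ganglia gives clearly distinct positives and matches hybridisation on adjacent sections.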